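A solvent control is meant to show what cells do without the drug. But in Chlamydia-infected cultures, changing the medium to deliver either one partly suppresses the histone marks under study, possibly by replenishing enzyme cofactors. The drug has less signal left to reduce.

Likewise, bare rough plastic seems a fair blank for a light-activated antibacterial coating. Yet it removes bacteria from liquid, probably by adhesion, which the coated surface scarcely does in darkness. Subtract that blank and you undervalue the coating. Both controls push the way the treatment pushes.

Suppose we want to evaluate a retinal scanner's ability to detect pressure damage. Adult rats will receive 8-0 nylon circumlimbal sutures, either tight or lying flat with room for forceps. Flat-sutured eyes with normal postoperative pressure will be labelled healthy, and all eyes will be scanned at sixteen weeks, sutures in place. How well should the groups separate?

Our healthy label rests on a procedure, and a procedure that mimics the disease pulls the groups together. The flat loop is our fresh medium, our bare plastic. It appears to tighten, even after eye growth ends, and on limited evidence makes roughly half of eyes hypertensive within three to five weeks. Expect overlap, with the scanner blamed for flagging real damage.

So tie shams very loosely, leaving visible gaps above the conjunctiva once the knot is finished. Measure awake pressures weekly at one fixed hour. Decide beforehand that a healthy eye needs at least 80% of readings below 20 mmHg, and report those that fail.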